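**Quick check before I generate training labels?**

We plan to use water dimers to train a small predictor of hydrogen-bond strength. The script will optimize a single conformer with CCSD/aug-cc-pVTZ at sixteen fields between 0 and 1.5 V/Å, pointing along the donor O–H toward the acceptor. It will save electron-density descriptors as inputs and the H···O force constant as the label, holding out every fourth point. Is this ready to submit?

**Best answer**

Look at what the label measures. It describes resistance to a tiny displacement at one contact, whereas you want the cost of complete separation. Those often correlate, but something that acts on the entire system, including its separated pieces, needn't change them in proportion.

Your field does act on both the dimer and the free waters, and the force constant sees only the curvature at the dimer's minimum. The predictor could miss or distort the strengthening above about 0.5 V/Å and still ace the held-out points, since they carry the same kind of label. Switching to H···O length won't help, as it is nearly flat over this range.

Before submitting, change the label to binding energy against monomers in the same field. At each point, optimize the free waters with dipoles aligned, compute CCSD(T) energies extrapolated to the complete basis set limit, and subtract the dimer energy from their sum. Note in the metadata that this includes deformation and reorientation costs. Your frequency jobs will also give the donor O–H red shift, which should grow with binding at the higher fields. Around 0.5 V/Å the two can disagree, so keep those rows and trust their energy labels.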